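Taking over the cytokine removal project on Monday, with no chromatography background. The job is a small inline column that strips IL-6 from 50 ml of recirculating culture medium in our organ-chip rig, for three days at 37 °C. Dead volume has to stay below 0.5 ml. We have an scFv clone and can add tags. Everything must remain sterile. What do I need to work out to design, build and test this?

I'd start with about 0.2 ml of agarose beads carrying covalently attached scFv. Capacity should be ample, so your main concerns are flow rate, scFv stability and sterility.

1. Define the target. Measure IL-6 production by ELISA and agree how low it must go. Even 10 ng/ml in 50 ml is only about 25 pmol, against roughly 7 nmol of binding sites in 0.2 mg of scFv.

2. Check the flow. With perfect capture, the removal half-time is 0.7 times the volume divided by the flow, or about 70 minutes at 0.5 ml/min but 12 hours at 50 µl/min. If your chip runs slowly, put the column on a faster side loop from the reservoir.

3. Test the scFv. You want a dissociation constant around 1 nM or better, and binding that survives three days in medium at 37 °C. If it fails, use a commercial anti-IL-6 antibody.

4. Make the resin. Purify His-tagged scFv, remove endotoxin (which induces IL-6), and couple it to NHS-activated agarose at 1 to 2 mg/ml in amine-free buffer, then quench and wash. If coupling harms binding, use a biotinylated AviTag and streptavidin agarose. Avoid nickel resin in the rig because it leaches.

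5. Build it aseptically. Autoclave a small housing with 10 to 20 µm frits. Sanitise the activated beads in 70% ethanol just before coupling, then use sterile buffers and filtered scFv in a hood, as the finished resin can't be autoclaved. Measure the liquid volume including connectors, keep bubbles out, and fit a bypass for clogs.

6. Test without cells. Recirculate IL-6-spiked complete medium for 72 hours, sampling the inlet and outlet, alongside a blank-bead column. Check leaks, pressure, sterility, endotoxin and loss of important growth factors.

7. Run with cells, keeping the blank control and using a fresh column each time.

Check early whether free scFv interferes with your ELISA, because leached scFv can mask IL-6 and look like successful removal.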